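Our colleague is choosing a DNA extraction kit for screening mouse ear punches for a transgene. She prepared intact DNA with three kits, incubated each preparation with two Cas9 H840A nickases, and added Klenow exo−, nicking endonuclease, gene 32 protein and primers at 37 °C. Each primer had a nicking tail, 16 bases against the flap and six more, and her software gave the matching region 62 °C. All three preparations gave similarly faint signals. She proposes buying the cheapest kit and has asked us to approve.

The kits cannot be ranked yet, because the primers probably limit every reaction. The software assumed that all 22 bases pair. That can hold on the original DNA, but Klenow appears unable to displace the Cas9 waiting at the far end. Its product stops before the second flap sequence, leaving six bases for the next primer. So short a duplex will scarcely hold at 37 °C, especially with gene 32 protein present. Copying would remain linear however good the extraction was.

She should repeat the work in this order.

1. Map the guides, checking for opposite strands, PAMs pointing away from each other and a spacing of 100–250 bp.
2. Mark each protospacer's inner edge as the end of the strand arriving from the other site.
3. Leave the 5′ nicking tails and 16-base flap segments alone, since adjusting their Tm gains little.
4. Grow each six-base overhang inward, calculating the nearest-neighbor Tm of only the bases past the mark. Stop once it exceeds 50 °C, generally at 15–25 bases. This is the repair that matters most, and both primers must pass. Each will have about 30–40 matching bases in total.
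5. Allow 15 minutes for Cas9 binding and 90 for amplification, using 50 nM of each primer. For mouse genomic DNA, raise gene 32 protein from 2 to 8 µM.
6. Test a known transgenic sample with a probe against the middle of the product. Omitting Cas9 should abolish the specific signal. Two gel bands about 20 bp apart can be correct product.
7. Dilute each kit's extract in parallel, and choose on reliable detection and price.

The obstruction by Cas9 is an inference, and the Tm target is a practical guideline. Including her old primers in step 6 will show whether primer length explains the faint signals.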